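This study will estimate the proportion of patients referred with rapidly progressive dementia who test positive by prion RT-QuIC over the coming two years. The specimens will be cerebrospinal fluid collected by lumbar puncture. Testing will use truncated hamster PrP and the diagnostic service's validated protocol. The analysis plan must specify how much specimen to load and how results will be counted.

Loading and scoring will follow the existing protocol. A special dilution study would be warranted for dewaxed, formalin-fixed brain, where concentrated homogenate from some prion-negative people reacts in at least one assay. Such work also calls for fresh blades to exclude transfer between paraffin blocks. Our specimens are spinal fluid, so they involve neither fixed tissue homogenate nor a microtome, and the service's validation already covers them. Diluting them further would depart from that validation and could lose weak positives.

Each specimen will be loaded at the validated volume with the usual number of replicates. Plates will carry the routine positive and negative controls and will be accepted on the usual criteria. Equivocal results and unsuitable specimens will be handled under the service's standing rules.

Each patient will be counted once. We will apply the established threshold unchanged and report the proportion positive with a 95% confidence interval, listing unresolved results separately.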